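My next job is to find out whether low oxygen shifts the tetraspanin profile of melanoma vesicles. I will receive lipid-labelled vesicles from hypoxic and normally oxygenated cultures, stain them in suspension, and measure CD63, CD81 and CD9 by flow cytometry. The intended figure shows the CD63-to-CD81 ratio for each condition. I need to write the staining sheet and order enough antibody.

That ratio will not cancel an error affecting CD63 alone, and small stains can produce one. At 1 × 10^7 labelled vesicles, moving from 100 to 25 µL cuts CD63 positivity roughly fourfold for at least one melanoma line and antibody, leaving CD81 and CD9 essentially unchanged. I would not catch it by doubling the antibody, which yields no significant increase. Lower vesicle input does raise CD63 in 25 µL, so unequal yields could masquerade as an oxygen effect. Crowding is the probable cause, though too little antibody per vesicle is also possible.

I will therefore count labelled vesicles on the cytometer and take 1 × 10^7 per tube from both conditions. Everything will go into 100 µL, with anti-CD63 at 10 µg/mL, anti-CD81 at 5 µg/mL and anti-CD9 at 2.5 µg/mL, for 45 minutes at room temperature ahead of fixation.

Any later saving must wait until our own antibodies give matching percentages in 25 and 100 µL, with concentrations, isotypes and handling held constant. For now I am ordering 1,000 ng of anti-CD63 per tube.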